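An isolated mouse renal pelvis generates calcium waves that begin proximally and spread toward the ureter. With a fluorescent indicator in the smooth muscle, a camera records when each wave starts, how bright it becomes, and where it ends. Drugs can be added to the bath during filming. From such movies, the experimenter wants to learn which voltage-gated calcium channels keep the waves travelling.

A wave advances while enough inward current remains to excite the next stretch of tissue. In a simple model, a blocker at concentration C leaves each channel type a fraction 1 / (1 + C / IC50) of its current. The outcome therefore depends on the mixture of channels and the drug's potency against each.

Two ambiguities follow. Cav1.3 is less sensitive to dihydropyridines than Cav1.2, so surviving waves may still use L-type current. Isradipine also inhibits T-type channels at low micromolar levels, so lost waves may reflect more than L-type block. Either could explain why 1 µM nicardipine can preserve frequency and propagation while 1 µM isradipine abolishes detectable waves. The evidence is limited, and both explanations remain untested.

Each step follows from this picture.

1. Because selectivity varies, assign separate preparations to nicardipine, isradipine, the T-type blocker TTA-A2, and time-matched vehicle. Begin with three mice each, and use their variance to plan final numbers.
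2. Because block depends on C, climb tenfold from 1 nM to 10 µM, equilibrating for ten minutes and recording for five. For fixed-dose imaging, follow ten baseline minutes with twenty at 1 µM.
3. Because roughly half of normal waves stop short, measure proximal and distal frequency and amplitude separately.
4. Because partial block can shorten travel, build a space-time map along the pelvis. For all waves, calculate propagation = 100 × distance / longest distance in the recording, then average by animal.
5. Because fluorescence has a detection floor, measure wall motion too.

Submicromolar suppression by both dihydropyridines supports L-type dependence. Suppression by isradipine alone establishes only isradipine sensitivity, possibly through Cav1.3, T-type channels, or both. TTA-A2 tests for a T-type role but cannot identify what isradipine blocked.

Finally, depolarisation lowers a dihydropyridine's IC50, so eliminating a 60 mM KCl response does not prove block during spontaneous waves. Subtype assignment needs cell-specific deletion or insensitive mutants, and muscle fluorescence leaves the targeted cell type unknown.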